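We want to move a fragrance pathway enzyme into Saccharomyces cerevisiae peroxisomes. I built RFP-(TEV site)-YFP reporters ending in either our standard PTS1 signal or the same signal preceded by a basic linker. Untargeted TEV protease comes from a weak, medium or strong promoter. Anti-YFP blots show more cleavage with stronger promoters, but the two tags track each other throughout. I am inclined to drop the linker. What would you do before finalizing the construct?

I would image those strains before discarding the linker. Basic residues near the signal generally help import, and your blot could miss even a tenfold gain in reporter imported before cutting. The likely, though unproven, reason is that TEV enters peroxisomes bound to its folded substrate and cleaves it after arrival. Both histories give the same bands, but only reporter that arrived intact puts RFP in the organelle.

Add a protease-free strain, and make sure your promoters cover about a hundredfold range with reporter expression unchanged. By confocal microscopy, verify yellow puncta in every strain and red puncta in the protease-free one. Then select a promoter at which cytosolic and punctate RFP are both quantifiable for each tag.

Using YFP to mark peroxisomes, measure B, their mean RFP brightness over that of the cytosol, after background correction. The share imported uncut is approximately f = Bv/(Bv + 1 − v), with peroxisomes occupying about v = 0.0085 of the cell. Keep whichever design gives the larger f, and retest it on the fragrance enzyme, because neighboring residues matter.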